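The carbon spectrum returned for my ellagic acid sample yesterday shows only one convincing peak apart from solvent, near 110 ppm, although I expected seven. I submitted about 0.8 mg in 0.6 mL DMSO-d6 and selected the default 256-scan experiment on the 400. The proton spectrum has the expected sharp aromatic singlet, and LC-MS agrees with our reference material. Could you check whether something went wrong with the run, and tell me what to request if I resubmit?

Most likely the run was fine and there was too little sample for 256 scans. I can't confirm that without the raw data, but your result is what I'd expect at about 4 mM. Only one of ellagic acid's seven distinct carbons carries a proton, and it appears near 110 ppm. The other six relax slowly and gain little enhancement from proton decoupling, so they stay in the noise. If the DMSO multiplet at 39.5 ppm is sharp and of normal strength, an instrument fault is unlikely.

For routine identity confirmation, your proton spectrum and LC-MS match should be enough. If you need all seven shifts, I'd resubmit as follows:

1. Supply about 5 mg in 0.6 mL DMSO-d6 if it will dissolve, using gentle warming and sonication and filtering off any solid. Six times the concentration is worth 36 times as many scans.
2. Request an overnight proton-decoupled carbon with a 30 degree pulse, a 3 second relaxation delay and about 10,000 scans, which takes roughly 12 hours.
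3. If 0.8 mg is all you have, ask for a cryoprobe, ideally one optimised for carbon, and use about 0.18 mL in a 3 mm tube. Overnight on the 400 at the present concentration may still miss the weakest peaks.
4. If no cryoprobe is available, request HSQC and a few hours of HMBC on the existing tube. HMBC optimised for 8 Hz should locate most of the missing carbons through the aromatic proton, and a second run at 3 to 4 Hz may reach the rest.

Expect signals near 108, 110, 112, 136, 140, 148 and 159 ppm. Before rebooking, try reprocessing yesterday's data with 2 to 3 Hz line broadening, which may reveal hints of them. Write "six non-protonated carbons, slow relaxation" and the concentration on the submission form so that the operator knows to change the defaults.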